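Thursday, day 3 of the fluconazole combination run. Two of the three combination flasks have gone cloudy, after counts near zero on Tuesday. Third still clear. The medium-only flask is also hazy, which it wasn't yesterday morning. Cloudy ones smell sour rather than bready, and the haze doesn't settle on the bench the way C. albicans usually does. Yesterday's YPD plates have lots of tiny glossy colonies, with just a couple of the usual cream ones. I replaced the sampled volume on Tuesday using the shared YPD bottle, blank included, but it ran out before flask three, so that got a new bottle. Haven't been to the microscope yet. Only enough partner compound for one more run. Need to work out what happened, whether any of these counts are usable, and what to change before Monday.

This is almost certainly bacterial contamination from the shared YPD bottle. The blank and both cloudy flasks got it, flask three didn't, and the sour smell, unsettled haze and tiny glossy colonies all fit. Yeast regrowth wouldn't explain the blank. A contaminated pipette or other handling slip on Tuesday is the runner-up.

Today I'll look at wet mounts from all four flasks at 400x and Gram stain a glossy colony, expecting rods or cocci much smaller than budding yeast. If they turn out to be small yeasts, it's still contamination, and chromogenic agar should separate them from C. albicans. I'll also streak the blank and any dregs from the old bottle, incubate a sample of the new one, and warn whoever else used it.

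Counts sampled before Tuesday's top-up are usable if those plates are clean, so the early fall stands, subject to the detection limit and drug carryover. Everything later from flasks given the old bottle is out, including any untreated or single-drug controls. Counting just the cream colonies won't rescue it, because bacteria change the pH, nutrients and possibly drug levels. I'll finish flask three and plate it, since clear doesn't mean sterile, but it's only one replicate, possibly without valid controls. Whether the kill lasts is still open.

For Monday, I'll make my own YPD tomorrow, split it into single-use aliquots and incubate some over the weekend at the assay temperature, along with a fresh streak from the freezer. I'll drop the top-ups, which also dilute the drugs unless matched. Five 100 µl samples from 10 ml only remove 5%. I'll use fresh diluent and filter tips, with one blank left closed and another sampled like the rest to separate bad medium from bad handling. Antibiotics stay out of the flasks, as they'd add a variable.

Before committing the last compound, I'll check that the weekend aliquots are clear. If they aren't, the run waits.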